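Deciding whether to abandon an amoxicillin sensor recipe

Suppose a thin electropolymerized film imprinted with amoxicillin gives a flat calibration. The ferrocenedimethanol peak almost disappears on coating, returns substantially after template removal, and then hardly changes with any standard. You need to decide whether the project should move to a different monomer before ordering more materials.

A calibration slopes only when bound analyte changes the probe's current. A thin film can block a probe before extraction yet barely report rebinding through it afterwards, so test the readout before replacing the monomer.

1. Prepare imprinted and non-imprinted electrodes. The latter reveal responses that need no imprinting.
2. Record cyclic voltammograms of ferricyanide, hexaammineruthenium and ferrocenedimethanol when bare, polymerized, extracted and incubated with amoxicillin. Include all three whatever the polymer's charge, since the best probe for this film has to be found by measurement.
3. Repeat with amoxicillin-free incubations, because soaking alone may move the peak.
4. Calculate (I₀ − I)/I₀ from the extracted peak, I₀, and the incubated peak, I. This isolates the stage that your calibration depends on.
5. If every probe recovers its bare current, extract more gently. If all remain blocked, try fewer cycles or longer extraction.
6. Rework the film if the controls fall just as far. Otherwise, keep the monomer and recalibrate with the probe whose imprinted response stands most clearly above both controls.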